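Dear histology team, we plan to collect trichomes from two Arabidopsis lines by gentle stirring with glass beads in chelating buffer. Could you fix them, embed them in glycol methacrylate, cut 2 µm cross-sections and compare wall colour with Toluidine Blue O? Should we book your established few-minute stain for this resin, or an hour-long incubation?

Unequal section thickness is the usual concern in colour comparisons, but both your lines will be cut at the same setting.

Your mild collection method did catch our attention, since specimens that stay sealed can shut out a reagent and appear to lack its target. Whole, unfixed trichomes collected this way mostly look faint after five minutes and need about an hour, probably because they escape the injuries that vortexing causes.

That delay depends on there being an unopened cell to enter. Our knife will pass through each trichome and lay the full thickness of its wall bare to the dye, however it left the leaf.

Please book the few-minute stain. We will process both lines together, rinse as usual and photograph them under identical lighting.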